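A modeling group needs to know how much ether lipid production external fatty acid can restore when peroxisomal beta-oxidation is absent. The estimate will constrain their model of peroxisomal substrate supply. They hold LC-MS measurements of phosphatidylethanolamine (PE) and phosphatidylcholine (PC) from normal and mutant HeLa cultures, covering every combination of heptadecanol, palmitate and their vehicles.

The usual approach sums all labeled ether lipids, which wrongly assumes that both classes respond alike.

Each peak reflects background plus new product, scaled by sample size and instrument response. First remove the scaling: A = (marker area / class standard area) × standard amount / mg protein. Then remove background: S = A with heptadecanol − A without it.

Let E and C be the untreated mutant's ether PE and PC signals. Palmitate multiplies E by r, bringing it near normal, but leaves C unchanged. The sum therefore changes by

(rE + C) / (E + C) = 1 + (r − 1) × E / (E + C).

This is smaller than r. Palmitate also markedly reduces wild-type ether PC, so the summed gap closes partly because the reference sinks.

Hence, estimate r from PE(O-39:7) alone, dividing the mutant's S with palmitate by its S without. Compare the restored level with both wild-type conditions, and supply PC(O-37:4) separately. The model should treat S as net incorporation in arbitrary units. Support for this pattern is narrow, so check both classes at each dose modeled.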